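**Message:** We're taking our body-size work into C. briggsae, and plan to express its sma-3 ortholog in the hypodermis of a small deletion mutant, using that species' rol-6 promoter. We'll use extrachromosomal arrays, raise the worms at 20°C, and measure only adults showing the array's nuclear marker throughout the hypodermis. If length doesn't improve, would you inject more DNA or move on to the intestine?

**Reply:** Patchy inheritance of the array is the usual suspect, but your marker requirement already deals with that.

I'd look at the pairing of a structural gene's promoter with a signaling protein. Such a promoter is tuned to when building material is wanted, which needn't be when a signal must be relayed. It can therefore reach the proper cells and still fail to replace the missing function.

In C. elegans, the collagen promoters rol-6 and dpy-7 can leave sma-3 mutants short despite being active in the hypodermis, and raising the rol-6 dose doesn't seem to help. Their cycling with the molts is a plausible but unproven reason. Findings vary among labs even in that species, so for yours this is only a suspicion. If it holds, though, you could mistake a poor driver for an evolutionary change in where the Smad acts.

I would next try the C. briggsae elt-3 promoter, after confirming its expression pattern with a reporter. Put one cassette under the elt-3, rol-6 and native promoters, make several lines of each, and compare carriers with siblings once all are laying. Even partial rescue from elt-3, with none from rol-6, would point to the driver.

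Before leaving for the intestine, also express the Smad in the pharynx, with and without your rol-6 construct. Extra length from the combination would suggest a hypodermal contribution that the single construct missed.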